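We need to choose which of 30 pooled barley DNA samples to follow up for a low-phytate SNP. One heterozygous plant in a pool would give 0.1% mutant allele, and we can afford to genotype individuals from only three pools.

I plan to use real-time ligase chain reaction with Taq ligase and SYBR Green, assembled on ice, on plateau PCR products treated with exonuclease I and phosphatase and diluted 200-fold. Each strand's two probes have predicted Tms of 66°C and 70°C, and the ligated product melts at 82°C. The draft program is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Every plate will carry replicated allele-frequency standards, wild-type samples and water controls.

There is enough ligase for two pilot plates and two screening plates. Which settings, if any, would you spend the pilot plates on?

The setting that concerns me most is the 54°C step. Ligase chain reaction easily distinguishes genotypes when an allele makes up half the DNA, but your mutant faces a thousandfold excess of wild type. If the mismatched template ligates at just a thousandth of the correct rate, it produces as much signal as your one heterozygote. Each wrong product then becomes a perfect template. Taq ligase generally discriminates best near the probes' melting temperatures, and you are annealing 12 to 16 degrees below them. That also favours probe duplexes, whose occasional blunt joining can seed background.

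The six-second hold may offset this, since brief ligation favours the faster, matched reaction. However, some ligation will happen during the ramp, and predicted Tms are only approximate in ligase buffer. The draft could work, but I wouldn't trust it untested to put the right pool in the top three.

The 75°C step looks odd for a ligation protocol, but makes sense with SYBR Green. It melts most probe duplexes while retaining the product, but does ligation stop there? Taq ligase is still active at 75°C, and a Tm is only the midpoint of melting. Five to nine degrees above it, some probes will still bind briefly to the abundant wild type. That hold lasts ten times longer than your ligation step, so it risks undoing the discrimination you gain from those six seconds.

That changes my priority. The 54°C step is already brief enough to leave alone, whereas most of the minute at 75°C adds nothing to the reading and may add false product.

I would spend both pilots on the length of that hold. Run the first at the shortest time your cycler can read reliably, perhaps 15 to 30 seconds, and the second at 60 seconds with everything else unchanged. Load both with many wild-type and 0.1% replicates. Screen with the hold that gives the widest threshold cycle gap relative to scatter, which I expect to be the short one.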